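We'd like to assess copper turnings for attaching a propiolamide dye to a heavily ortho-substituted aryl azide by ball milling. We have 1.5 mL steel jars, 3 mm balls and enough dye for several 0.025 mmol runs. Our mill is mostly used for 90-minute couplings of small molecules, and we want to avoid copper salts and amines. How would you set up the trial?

Your substrate is likely to be slower than those that shaped your laboratory's habits. Whenever a handicapped case is scored on the ordinary clock, lateness gets written down as inability. Behavioural geneticists see this in nematodes: animals missing two signalling inhibitors take longer after leaving food to start avoiding quinine than those missing one, so a shared test time makes them seem insensitive.

For you, the handicap is crowding around the azide, and the tempting test time is 90 minutes. You might see a trace of product and give up on usable turnings.

I would borrow from what is known about copper mesh, little as that is. Bulky pairs there need 6–8 h, and also benefit from sodium ascorbate, which you might reasonably omit when starting from metal. Nobody has established why it helps, and turnings may differ, so build in a comparison.

Check the azide's thermal and impact stability, and remove any sodium azide. Load two jars with dye, 1.5 equivalents of azide, acid-rinsed turnings at eight times the dye's mass, and 0.23 µL dichloromethane per milligram of total solids. Give one jar 5 mg of ascorbate, which is one equivalent. Mill at 30 Hz, quantify by NMR at 3, 6 and 8 h, and carry on as long as conversion improves.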